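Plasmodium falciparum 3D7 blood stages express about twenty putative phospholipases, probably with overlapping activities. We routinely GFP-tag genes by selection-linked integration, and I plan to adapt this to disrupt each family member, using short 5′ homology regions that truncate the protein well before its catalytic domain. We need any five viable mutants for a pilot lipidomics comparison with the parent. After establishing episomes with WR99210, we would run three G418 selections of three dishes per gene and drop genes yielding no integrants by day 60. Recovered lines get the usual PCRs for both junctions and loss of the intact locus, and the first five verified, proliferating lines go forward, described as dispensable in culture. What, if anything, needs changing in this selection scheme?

The obvious weakness of this selection is that failure is ambiguous. G418 resistance depends on the target's own promoter, so a weakly expressed gene may yield nothing even if it is dispensable. Short homology regions also recombine less often, and a slow-growing mutant could miss day 60. These losses would matter if you called the dropped genes essential, but you are making no claim about them.

They could still leave you short of lines. However, you need only a quarter of about twenty genes to work, with nine dishes each, and overlapping activities should favour viable single mutants. That is a reasonable expectation, and rescuing difficult loci would add little when any five will do.

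The more serious question is whether a line could pass your checks while its gene was actually required. A true disruption would give growing parasites with both junctions and no intact locus. Parasites surviving with only an episome would lack the junctions. A culture sustained by residual wild-type parasites, or by a duplication preserving a functional copy, could show both junctions, but would also retain the intact-locus band. Your PCRs separate these cases.

Could a correct integrant still make active enzyme? Single crossover leaves the downstream coding sequence in the genome, but separates it from its promoter by the plasmid, so substantial expression is unlikely. The native promoter instead drives a fragment ending well before the catalytic domain. Reversion by plasmid excision is possible, but revertants lose G418 resistance, and any population large enough to account for the culture's growth would restore the intact-locus band.

Taking the first five will favour accessible, adequately expressed genes whose loss costs little, and redundancy may make their lipid changes modest. That limits how well they represent the family, but it meets your pilot's requirement. Compensation by another phospholipase is also compatible with calling a gene dispensable in culture, which implies neither normal fitness nor a lack of function.

Nothing in the selection scheme needs changing for this purpose. Run it as planned and take the first five verified, proliferating lines forward.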